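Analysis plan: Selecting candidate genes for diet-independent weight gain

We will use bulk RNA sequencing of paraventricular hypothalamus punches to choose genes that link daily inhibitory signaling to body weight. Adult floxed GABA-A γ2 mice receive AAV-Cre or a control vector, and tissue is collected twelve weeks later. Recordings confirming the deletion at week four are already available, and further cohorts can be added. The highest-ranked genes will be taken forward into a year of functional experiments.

Tissue collected months after adult γ2 deletion may have lost the very neurons under study. Cells that appear simply disinhibited at week four can die by weeks eight to twelve. A direct expression comparison could therefore rank lost neuronal transcripts and injury responses as signaling genes. We will proceed as follows.

1. We will list cell loss as a competing mechanism. Lesions here cause obesity and flattened rhythms, so neither outcome validates our interpretation. Survival in developmental knockouts will not count as reassurance.

2. Before ranking any genes, we will examine reserved animals at four, eight and twelve weeks, using cleaved caspase-3 staining and neuron counts independent of the viral reporter. Cre-injected wild types will control for vector toxicity. This is the deciding check, because recordings reveal only survivors.

3. We will track weight, feeding and energy expenditure from baseline, compare their onsets with degeneration, and collect early RNA samples. Samples from stages with cell death will not support claims specifically about signaling.

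4. Our primary comparison for rhythmic inhibition will use floxed mice that also carry a Rosa26 lox-stop-lox γ2 copy. Adult Cre injection will exchange native expression for constant expression while limiting developmental compensation.

5. That cohort will qualify only if γ2 protein is near normal and steady across four times of day, inhibitory currents persist without a day–night difference, and neurons survive to collection. We will then rank genes against time-matched controls.

6. To distinguish lost responsiveness from altered mean activity, we will include Kir2.1 and NaChBac groups, which clamp activity low and high. We will verify survival in each and compare c-Fos after fasting and two hours of refeeding.

The evidence for degeneration is largely qualitative, excitotoxicity is inferred, and the share of weight gain due to cell death is unknown. Our own histology will determine which time points are usable.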